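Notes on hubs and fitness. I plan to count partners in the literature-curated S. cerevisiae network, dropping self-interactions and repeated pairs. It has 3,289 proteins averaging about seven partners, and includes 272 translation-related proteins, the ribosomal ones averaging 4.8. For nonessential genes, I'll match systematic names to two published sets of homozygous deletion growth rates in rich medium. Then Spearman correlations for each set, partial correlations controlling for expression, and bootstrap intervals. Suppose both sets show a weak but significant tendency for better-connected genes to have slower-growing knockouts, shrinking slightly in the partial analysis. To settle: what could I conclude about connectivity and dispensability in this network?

I could conclude that, among nonessential genes in this network, those with more partners tend to be slightly less dispensable for growth in rich medium. The association is weak, appears in both growth datasets, and largely remains after accounting for measured expression.

Could the translation machinery be producing it alone? Those proteins are well studied and highly expressed, and deleting their genes often slows growth. To create the trend, though, they would need to combine slow-growing knockouts with unusually high partner counts. The ribosomal proteins average 4.8 partners against about seven overall, so they are not a cluster of hubs. Their knockouts mostly add slow growers at modest connectivity, which gives little push towards the trend and may dilute it.

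The whole translation group is also only 272 of 3,289 proteins, about 8%, and its essential members, including many translation factors and tRNA synthetases, never enter the growth analysis. Finally, if a block of very highly expressed genes were responsible, controlling for expression should take away much of the correlation. It shrinks only slightly. Translation genes are therefore an unlikely explanation, and I can keep the analysis as planned.

Agreement between the two growth datasets makes a quirk of one set of fitness measurements unlikely as well. I'll give the raw and partial Spearman coefficients for each, with their bootstrap intervals and the number of matched genes. With growth rate as the outcome, the coefficients will be negative. Their small size means that partner count will be a poor predictor for any single knockout, and the correlation does not tell me that losing interactions causes the defect.

The write-up will say that, in the literature-curated network, higher connectivity is weakly but consistently associated with a greater fitness cost of deleting a nonessential gene.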